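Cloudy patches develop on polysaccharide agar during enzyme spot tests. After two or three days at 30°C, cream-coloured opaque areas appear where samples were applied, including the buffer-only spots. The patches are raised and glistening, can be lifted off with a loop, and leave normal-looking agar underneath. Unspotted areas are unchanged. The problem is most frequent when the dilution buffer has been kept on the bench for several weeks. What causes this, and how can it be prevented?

This is almost certainly microbial growth from contaminated dilution buffer. Raised, glistening patches that lift off are colonies of bacteria or yeast, and the buffer-only spots point to their source.

Make fresh buffer, autoclave or filter it at 0.22 µm, and refrigerate it in single-use aliquots. Remake any enzyme dilutions, filter the stocks through a low-protein-binding membrane and spot with sterile tips. To confirm the source, incubate spots of old and fresh buffer side by side. If both grow, check the tips and pipette.

Read plates after overnight incubation where possible. If longer runs are necessary and the samples are cell-free, 0.02% sodium azide in the agar suppresses most growth, although it is toxic and must be added after autoclaving. Repeat affected tests, since contaminants can degrade polysaccharides themselves.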